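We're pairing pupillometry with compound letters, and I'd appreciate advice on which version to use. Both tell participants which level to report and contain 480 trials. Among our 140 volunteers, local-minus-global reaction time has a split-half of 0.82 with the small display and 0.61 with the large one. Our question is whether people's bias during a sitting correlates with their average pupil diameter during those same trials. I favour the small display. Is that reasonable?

Bias and pupil size come from the same trials, so your score only has to describe that sitting. Split-half rankings mislead when bias must persist across days: directed tasks then retest around 0.3-0.4, whereas seemingly noisier matching tasks may approach 0.7. Here, the day's state is part of what you want to measure, and you have ample trials and volunteers for estimating consistency.

Apply the usual correction, 2h/(1+h), to each split-half h. That gives 0.90 and 0.76. Choose the small display and report 0.90 as its within-session reliability.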